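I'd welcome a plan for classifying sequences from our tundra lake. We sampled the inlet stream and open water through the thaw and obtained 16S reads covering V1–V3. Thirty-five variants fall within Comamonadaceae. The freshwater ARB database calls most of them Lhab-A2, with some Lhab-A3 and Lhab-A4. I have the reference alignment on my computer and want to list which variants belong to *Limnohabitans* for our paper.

Realign the references together with your variants, removing all existing gaps before running MAFFT. Keeping the database alignment fixed preserves small errors that can outweigh the few real differences between genera. Your input should span all three tribes and include near-full-length sequences from cultivated members of every neighbouring genus, among them *Polaromonas*, *Curvibacter* and *Rhodoferax*, as well as *Limnohabitans* itself.

Next, choose a substitution model from the data and run Bayesian and maximum likelihood analyses. Do this again with everything trimmed to V1–V3, and with the original alignment for comparison. Accept clades whose support holds across lengths in the new alignment.

Then see whether each tribe stays intact. Lhab-A2 may separate into LimD, a *Limnohabitans* lineage defined from environmental sequences, and a branch related to *Polaromonas*. Counting both would inflate your list. Wherever sequences cover the probe sites, look for the R-BT065 and Rho-BAL47 targets: LimD has both, and the other branch has neither. Lhab-A3 lacks R-BT065 despite being *Limnohabitans*.

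Finally, leave Lhab-A4 unresolved, and give only family and tribe for unstable or conflicting variants.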